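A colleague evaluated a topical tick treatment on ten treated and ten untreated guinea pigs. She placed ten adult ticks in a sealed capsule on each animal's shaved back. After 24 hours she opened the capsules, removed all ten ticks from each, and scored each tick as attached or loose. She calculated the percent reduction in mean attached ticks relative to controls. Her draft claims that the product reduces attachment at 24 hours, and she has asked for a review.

Counting attached ticks is the customary approach, and its flaw appears when the counts stand in for completed blood meals. With larvae on systemically treated hosts, many feeders escape notice, dead ones remain in place, and newcomers conceal departures. Subtracting one day's count from another's then tends to flatter the product, and replete larvae must be collected from each host and followed through molting.

Here, attachment is itself the outcome being claimed. She also handled and classified every tick she applied, so none went unseen and nothing was inferred from a change between counts. Collecting engorged ticks would answer a different question.

Her calculation should go ahead as written. The reduction is 100 × (C − T) / C, where C and T are the mean numbers attached per untreated and treated guinea pig. She should show the individual counts and give a confidence interval based on ten animals per group. The claim of reduced attachment at 24 hours under these capsule conditions matches what she measured.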